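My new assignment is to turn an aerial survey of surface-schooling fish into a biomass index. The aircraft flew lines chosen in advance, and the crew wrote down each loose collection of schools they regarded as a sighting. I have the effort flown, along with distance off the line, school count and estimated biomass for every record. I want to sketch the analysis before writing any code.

I can't assume that fewer sightings far out means missed fish. Crews may divide close patches and combine remote ones, and a detection function would then inflate biomass, even allowing for patch size.

Grouping doesn't alter how many schools were seen or what they weigh, so I'll first graph both totals by equal-width distance band. If they're flat out to w, I'll use a strip: biomass inside it over 2wL, with L the length searched. If they fall as well, I need a tighter strip or a detection function for individual schools.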